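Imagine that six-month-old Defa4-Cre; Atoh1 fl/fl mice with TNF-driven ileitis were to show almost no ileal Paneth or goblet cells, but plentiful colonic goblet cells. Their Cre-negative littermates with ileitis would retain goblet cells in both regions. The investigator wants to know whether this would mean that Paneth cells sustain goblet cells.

Question 1. Would that conclusion follow?

No. Goblet cells need Atoh1 themselves, and in this cross the loss extends with age to all small intestinal secretory lineages.

Question 2. What would the colon and the controls show?

The colon would show that regional specificity persists. The controls would argue against ileitis alone, age alone or failed staining.

Question 3. What should the investigator do?

Count enteroendocrine and tuft cells in both regions and groups at six months to document the extent, and interpret the experiment as small intestinal secretory cell loss.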